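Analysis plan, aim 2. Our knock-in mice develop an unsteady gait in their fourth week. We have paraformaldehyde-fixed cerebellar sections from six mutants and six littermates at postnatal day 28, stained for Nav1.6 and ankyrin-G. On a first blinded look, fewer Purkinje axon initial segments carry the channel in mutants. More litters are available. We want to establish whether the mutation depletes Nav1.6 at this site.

The existing slides will support no claim of loss, or even of reduced levels, until we restain. Paraformaldehyde or a weak antibody can hide channel that is present, and may do so unequally between genotypes. Blinding cannot correct that, and the whole deficit can vanish with better detection.

**Tissue.** New animals will be perfused with PBS, then 3% glyoxal, 0.75% acetic acid and 20% ethanol at pH 5.0. After overnight postfixation and cryoprotection, we will stain 20 µm sections for Kv1.2 and Nav1.6, using a channel antibody piloted on controls.

**Outcome.** We will locate segments by their surrounding Kv1.2-positive pinceau, because ankyrin-G crowds the granule layer. After confirming pinceaux in both genotypes, we will calculate 100 × Nav1.6-positive segments / Kv1.2-identified segments per mouse.

**Decision rules.** Nearly all control segments must be positive before we compare groups. If mutants match them, we will drop the deficit and test sodium current by recording, since equal fractions do not establish equal amounts or function. Glyoxal's own contribution is uncertain, so we will trace any discrepancy by varying only the fixative.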